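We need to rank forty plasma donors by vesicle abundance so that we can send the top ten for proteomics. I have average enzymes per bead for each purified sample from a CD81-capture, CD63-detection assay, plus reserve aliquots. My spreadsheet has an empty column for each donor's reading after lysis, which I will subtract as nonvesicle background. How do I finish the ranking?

Fill that column using reserves sonicated cold for about 20 minutes without detergent, assayed at the original input. Then rank donors by untreated minus sonicated signal, correcting each for its run's blank. Lysing with Tween-20 could make those differences negative and even reverse your ranking, because it can raise readings two- to threefold, probably through fragments retaining both proteins. The timing has only modest support, so first sonicate pooled material for 0, 5, 10, 20 and 30 minutes and select the earliest plateau near the blank.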